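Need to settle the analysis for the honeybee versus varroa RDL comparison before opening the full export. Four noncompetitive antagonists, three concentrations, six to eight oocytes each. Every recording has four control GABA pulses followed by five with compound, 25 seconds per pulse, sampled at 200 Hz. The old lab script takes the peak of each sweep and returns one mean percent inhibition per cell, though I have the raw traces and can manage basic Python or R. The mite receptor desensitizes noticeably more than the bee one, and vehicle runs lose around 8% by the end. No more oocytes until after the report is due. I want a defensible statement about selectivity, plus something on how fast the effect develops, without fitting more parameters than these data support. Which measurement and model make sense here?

I would use baseline-subtracted charge over each 25 second pulse, with the fraction remaining at the fifth compound pulse as the primary endpoint. Peaks miss block that develops during a pulse, especially in the more desensitizing mite receptor, and averaging five pulses mixes potency with onset.

1. Fix exclusion rules for leak and unstable controls now. Subtract each sweep's pre-GABA baseline, integrate, and divide by the mean of that cell's last two controls.

2. Divide by the mean vehicle value for the same receptor and pulse number. An 8% loss is manageable, but may differ between receptors.

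3. For each compound, fit the endpoint with lm(remaining ~ receptor * factor(conc)), using one value per oocyte and adding batch if batches included both receptors. Report bee minus mite differences with 95% intervals, bootstrapping treated and vehicle oocytes within groups. Apply Holm correction if you test all twelve contrasts.

4. Add an apparent IC50 ratio only where the concentrations bracket 50% inhibition for both receptors. Fix the limits at one and zero and the Hill slope at one, then check that a shared fitted slope gives a similar ratio. If only one receptor reaches 50%, report a bound.

5. For onset, plot the fraction remaining against pulse number, n. Where it falls and levels off, fit f(n) = p + (1 - p) * exp(-n/k) per condition, again bootstrapping whole oocytes. Here p is the plateau and k is an apparent onset constant in pulses. If block is immediate or still growing steadily, just report inhibition at pulses one and five. Skip the fit too if pulse one consistently exceeds vehicle, and report that increase separately. Lotilaner arriving with low GABA can enlarge the first response of fly RDL before inhibiting, though your compounds and receptors may not do this.

Repeat the comparison using peaks and the last three seconds of each pulse, provided enough mite current remains. Agreement strengthens the claim, while disagreement suggests that kinetics contribute, since normalization cannot remove state-dependent binding.

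Word the result as selectivity after five pulses under this protocol, and state whether GABA was equally effective at both receptors, because unequal activation can mimic selectivity.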